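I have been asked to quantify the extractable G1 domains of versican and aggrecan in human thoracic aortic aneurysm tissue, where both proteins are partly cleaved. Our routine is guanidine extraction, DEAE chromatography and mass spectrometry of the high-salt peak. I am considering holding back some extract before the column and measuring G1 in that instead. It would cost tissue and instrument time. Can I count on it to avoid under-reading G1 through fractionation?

Yes. Material that never goes on the column cannot lose G1 to it. Without that aliquot I would under-represent G1 in this tissue, because the high-salt peak gives less G1 signal than the extract despite being richer in proteoglycan. The gradient separates versikine, versican's cleaved G1 fragment, from that peak. Aggrecan probably loses its fragment likewise, though leftover glycosaminoglycan might also hinder digestion or peptide recovery.

Here is my order of work.

1. I will dialyse each extract into 20 mM HEPES, 150 mM NaCl, pH 7.5, and set the aliquot aside before loading anything. Everything else depends on this.
2. I will fractionate the remainder, since the aliquot offers no enrichment of large versican, biglycan, decorin or lumican. Guided by absorbance at 280 nm and dimethylmethylene blue, I will collect the early peak at 250–600 mM NaCl and the late peak at 650–900 mM, and save the flow-through.
3. I will deglycosylate the samples and digest them overnight at 37 °C with trypsin at 1:10 enzyme to protein.
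4. I will compare peptide intensities in 50-residue bins and list G1 and G3 beside each protein total. G3 tends to rise in the late peak, so a total can conceal missing G1. Coverage of the glycosaminoglycan-rich regions will stay poor, and G3 peptides won't tell me whether a molecule is intact.

The evidence for the pattern is limited, and different pooling could change it. If we ever want to rely on the late peak alone, I will first run a G1 immunoblot on equal protein amounts of deglycosylated extract, flow-through and both peaks, from two or three samples per group. Small bands that are strong in the extract and depleted from the late peak would rule that out. For this job, I will report total extractable G1 from the aliquot.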